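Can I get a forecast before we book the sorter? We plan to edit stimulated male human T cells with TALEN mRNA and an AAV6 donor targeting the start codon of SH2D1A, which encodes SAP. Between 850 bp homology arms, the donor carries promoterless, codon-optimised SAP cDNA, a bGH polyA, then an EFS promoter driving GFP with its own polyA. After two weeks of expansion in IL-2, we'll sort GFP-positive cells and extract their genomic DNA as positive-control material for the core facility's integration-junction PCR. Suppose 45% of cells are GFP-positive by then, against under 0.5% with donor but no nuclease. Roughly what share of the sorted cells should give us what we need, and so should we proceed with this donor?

What the core needs is genomic DNA containing the junction between your donor and SH2D1A. GFP has its own promoter, so a green cell need not contain that junction. We should work out how much of the 45% could arise in other ways.

Free AAV genomes come first. They do not ordinarily replicate with the cell, and two weeks of expansion might bring six to ten doublings, diluting them roughly a hundredfold to a thousandfold. Your donor-only control measures what remains, together with nuclease-independent integration. Under 0.5% against 45% accounts for about one green cell in a hundred.

That control cannot measure donor captured at breaks made by the TALENs. Off-target cuts could take up some vector, but a reasonably specific pair should cut its intended site far more often. End joining could also insert vector at the correct site, giving an unexpected junction. However, stimulated T cells are cycling, and an AAV6 template with 850 bp arms favours homologous repair. I would allow several percent, perhaps a little over ten, for these routes together.

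Could recombination use the cDNA and skip part of the cassette? Codon optimisation reduces its resemblance to the native exons, and cells that failed to acquire GFP would not be collected anyway. Tandem insertions may occur, but they often retain normal outer junctions. Because the cells are male, each has only one target allele, which simplifies the counting.

You might also wonder whether the promoterless cDNA makes enough SAP, or whether the neighbouring EFS promoter disturbs its regulation. Those questions matter for a functional rescue, but PCR needs only the DNA to be present. Fifty nanograms represents roughly eight thousand cells, so even if just half were correctly targeted, each reaction would receive thousands of templates.

I expect roughly 90% of the sorted cells to carry the junction you need, so proceed with this donor and book the sorter. The exact share is an estimate, but I am very confident the material will serve. Just confirm that each primer pair has one primer in the insert and one beyond the homology arm.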